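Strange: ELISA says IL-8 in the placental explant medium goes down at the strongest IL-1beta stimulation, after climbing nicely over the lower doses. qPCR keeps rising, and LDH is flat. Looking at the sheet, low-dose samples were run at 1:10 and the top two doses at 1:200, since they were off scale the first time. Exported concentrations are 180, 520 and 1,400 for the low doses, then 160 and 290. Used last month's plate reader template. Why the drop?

The drop is most likely a dilution factor error, with last month's template applying the same factor to every well. If it used 1:10 throughout, your top two doses are twentyfold too low, and the series becomes 180, 520, 1,400, 3,200 and 5,800. That is a smooth rise, which fits the qPCR, the flat LDH and those samples being off scale the first time. If the template applied no factor, all five corrected values are ten times higher again, but the shape is the same.

To confirm it, open the template and look at the dilution assigned to those wells. Then take one top-dose absorbance, read it off this plate's standard curve and multiply by 200 yourself. If you get twenty or two hundred times the exported number, you only need to recalculate. While you're there, check that the well map and standard concentrations match this run, and see whether any other plates analysed with that template had mixed dilutions.

Also check that the 1:200 readings sit comfortably above the lowest standard. They are about as weak as your lowest dose, so that dilution may have been more than you needed. If they're near the blank, rerun them at 1:50.

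If 200 really was applied, the numbers conflict with the first run, because samples that were off scale at 1:10 can't contain less than ones that read in range. I'd then suspect the dilution step or a degraded aliquot. Rerun fresh aliquots of the top three doses at 1:25, 1:50 and 1:100 on one plate, pipetting at least 10 µL per transfer. In-range results should agree within about 20% after correction.

For future plates, export undiluted-equivalent values only after entering each sample's factor, or keep the template free of factors and apply them in a visible spreadsheet column.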